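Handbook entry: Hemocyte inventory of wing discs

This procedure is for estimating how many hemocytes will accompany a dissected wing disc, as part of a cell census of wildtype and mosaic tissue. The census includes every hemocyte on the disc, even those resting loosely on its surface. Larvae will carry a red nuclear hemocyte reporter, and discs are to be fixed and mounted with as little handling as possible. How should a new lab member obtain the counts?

Wash number needs working out when the question is how well discs retain hemocytes. A few gentle washes clear most from fixed wildtype discs and leave more on competing ones, although labs disagree enough that anyone asking that question should check it locally. This census includes loose cells. Any cell washed off is a counting error, whatever holds the others in place, so use the usual minimal handling.

1. Dissect gently and avoid squirting buffer over the discs, because that can dislodge cells you need.
2. Fix all genotypes for the same time, so that their preparation is comparable.
3. Transfer the discs to mounting medium with only the liquid exchange needed to remove fixative. The reporter needs no antibody steps.
4. Image the full depth of each disc and count labeled nuclei, so that both faces and the folds are covered.
5. Sample discs from many larvae, because unwashed counts vary widely.
6. Enter every disc's total in the census, along with the mean and spread for each genotype.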